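When can experience tell you what count to expect?

Ordinary gene-delivery doses are meant to reach many cells. Used to start a few brain vessel lesions in newborn mice, even a seemingly low dose produces dozens, probably because rare initiating events suffice.

Mice tested alone often bury half the marbles offered, but nursing mothers with their pups bury almost none, leaving no room for a drug to reduce burying. In both cases, an expectation comes from circumstances that no longer apply.

**Exercise.**

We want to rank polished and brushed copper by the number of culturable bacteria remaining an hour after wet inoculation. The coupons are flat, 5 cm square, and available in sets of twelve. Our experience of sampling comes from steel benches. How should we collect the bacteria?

**Solution.** Our expectations were formed on another material, and will pull our predictions toward it. Steel, like the mouse tested alone, suggests that any usual method leaves plenty to count. On copper, swabs may put both finishes at zero, falsely suggesting equality.

Pressed contact film typically yields 100–1,000 times more colonies from copper than swabs do, against about 1.3 times from steel. Copper-injured cells probably survive direct transfer to gel, but not rubbing and vortexing.

Use hydrated Petrifilm for the ranking, piloting the inoculum to give countable colonies. Swab separate coupons alongside, and include steel under both methods. Compare finishes within each method, and never pool the counts.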